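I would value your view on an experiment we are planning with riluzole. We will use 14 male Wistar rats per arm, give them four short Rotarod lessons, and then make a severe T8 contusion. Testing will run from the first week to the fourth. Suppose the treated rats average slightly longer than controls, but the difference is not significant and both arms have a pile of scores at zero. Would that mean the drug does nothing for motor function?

Most people would first delete the zeros and retest, but that can discard the worst-injured rats and inflate recovery. Keeping them could also mask a benefit, so your result would be inconclusive. Some rats with this lesion don't grasp the rod, and they may be refusing or incapable.

Agree on a forepaw-grasp criterion and analysis rule now. Score attempts blind, apart from time, and compare arms with and without non-attempt zeros. Try coding persistent non-graspers as missing only if they manage a retry or resemble successful rats in locomotor score, weight, pain and grip. Otherwise, count their zeros.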